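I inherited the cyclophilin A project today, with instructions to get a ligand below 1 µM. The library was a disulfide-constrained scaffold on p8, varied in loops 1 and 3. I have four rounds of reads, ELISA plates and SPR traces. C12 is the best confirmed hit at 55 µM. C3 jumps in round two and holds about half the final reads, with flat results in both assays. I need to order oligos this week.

The natural first move is to put C12 on p3 and write off C3 as a fast grower. But if my best hit is barely measurable, a somewhat weaker one would look blank while still enriching through avidity. It might also improve further. I'll keep both, marking C3 as unconfirmed.

There is little precedent to give me odds, so C3 needs its own evidence. I'll titrate its phage for a workable signal and see whether C12 peptide inhibits it, remembering that a separate site could escape competition.

My first oligos will put NNK at each non-cysteine position individually. Two rounds of panning the pool, sequenced before and after, should show which residues matter. If target-free wells give the same recovery and preferences, C3 goes.

Otherwise, I'll fix loops 1 and 3 and fully randomize each remaining loop separately. Those libraries must stay on p8, because monovalent display could lose them. About ten improved clones then go to p3, where I'll require more than twice ELISA background before further maturation.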